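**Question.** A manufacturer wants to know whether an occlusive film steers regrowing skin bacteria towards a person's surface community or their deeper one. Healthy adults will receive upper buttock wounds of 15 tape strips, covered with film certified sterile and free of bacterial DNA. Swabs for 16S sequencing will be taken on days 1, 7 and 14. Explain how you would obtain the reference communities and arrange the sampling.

**Model answer.** Contamination from the film is the natural concern, but its certification addresses that. The difficulty is that the injury subtracts the very material from which a reference must come. Once a layered population has been removed, sampling the floor beneath it reveals chiefly the impurities of the assay.

The fresh wound is thus a tempting but risky deep reference. Bacterial DNA at this site can fall below detection by about 15 strips. Follow-ups would look artificially unlike the deep sample, and the film might wrongly be said to favour surface organisms.

I would take the deep reference at about 10 strips, reserving 15 for injury. As the evidence across labs is mixed, I would first quantify 16S at 0, 5, 10 and 15 strips, accepting the greatest depth that reliably exceeds air-exposed controls. On day 0, one buttock would supply intact, intermediate and deep references, each from its own 2 cm² patch. The other would carry a covered and an uncovered wound for each visit, each swabbed once and compared with that person's surface and deep references.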